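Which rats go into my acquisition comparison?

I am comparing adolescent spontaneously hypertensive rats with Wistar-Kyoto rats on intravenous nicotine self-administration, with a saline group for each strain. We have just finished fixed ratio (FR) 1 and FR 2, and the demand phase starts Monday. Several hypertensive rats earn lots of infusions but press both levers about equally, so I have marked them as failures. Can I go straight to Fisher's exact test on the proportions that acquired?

When infusions are cheap, a rat can get plenty of nicotine without favoring the active lever, and a preference may appear only as the price rises. Dropping those rats now could inflate your strain difference, so keep them running on Monday.

Write down one rule for both strains first. From session three, score rolling three-session means. Require an active-to-inactive ratio of at least 2:1 and infusions above the upper 95% confidence limit of that strain's concurrent saline mean. The limit is mean + t × SD/√n, for n controls and n − 1 degrees of freedom.

Exclude catheter failures, then advance both the rats that pass and those missing only lever preference. If the latter reach 2:1 during escalation, over a window chosen now, count them as late acquirers and keep their demand data. Don't reapply the intake cutoff, since consumption falls with price. The rest are non-acquirers.

Compare proportions after FR 1, after FR 2 and with late acquirers added. The evidence for this approach is thin, so also check demand with and without them.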